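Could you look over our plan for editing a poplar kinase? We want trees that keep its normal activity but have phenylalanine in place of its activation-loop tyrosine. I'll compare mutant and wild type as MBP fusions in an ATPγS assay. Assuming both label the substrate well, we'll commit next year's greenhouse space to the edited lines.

Your whole year rests on one fusion. Arabidopsis SnRK2.6 Y182F looks active with MBP, yet is nearly dead with GST and fails to rescue plants, while wild type works with either tag. The tag may not be the cause, but check yours.

Run wild type, mutant and kinase-dead time courses under both tags, equimolar on one gel, and repeat with fresh preparations. Compare background-subtracted linear rates with wild type, treating loss under either tag as impairment. Commit the greenhouse only after native-promoter expression rescues a null at protein levels comparable to a wild-type rescue.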